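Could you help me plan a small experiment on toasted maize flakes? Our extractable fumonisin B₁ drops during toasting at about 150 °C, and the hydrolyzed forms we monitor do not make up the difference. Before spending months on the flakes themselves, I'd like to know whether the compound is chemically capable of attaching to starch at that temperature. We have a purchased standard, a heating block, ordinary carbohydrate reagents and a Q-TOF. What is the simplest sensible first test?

Your analyte is fumonisin B₁, whose side-chain carboxyl groups can form detectable esters with sugars on heating. The usual starch substitute, methyl α-D-glucopyranoside, suits it well.

That substitute is misleading with citrinin, which it can consume without giving recognizable conjugates. Citrinin calls for real starch, α-amylase digestion and a search for products lacking both water and CO₂, such as m/z 369.154. That is no reason to abandon an established model for fumonisin, so proceed conventionally.

1. Combine 20 µg of your standard with about 1 mg methyl glucoside in a little aqueous acetonitrile. Prepare triplicates for each heating time, along with each reagent alone and an unheated mixture.
2. Dry the vials and heat them at 150 °C in a fume hood. Reasonable starting times are 10, 30 and 60 minutes.
3. Cool, dissolve each residue in 1 mL of equal parts water and acetonitrile, centrifuge, and dilute as needed. The products are small enough to analyze without digestion.
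4. Run a reversed-phase gradient containing 0.1% formic acid, using positive electrospray.
5. Calculate the ordinary ester as fumonisin + methyl glucoside − H₂O. Each addition contributes 176.068 Da, taking the protonated parent from m/z 722.396 to 898.464 and then 1074.533. Check for further water losses as well.
6. Retain matches within 5 ppm that appear only in the heated mixture. Fragment them and look for the familiar fumonisin backbone ions near m/z 334.31 and 352.32, comparing with your standard.

Base your conclusion on those product peaks, since a smaller parent peak could also reflect breakdown. If the esters appear, you have shown that fumonisin can react with the kind of hydroxyl groups that starch carries. How much binds in your flakes, where protein is another possible partner, will need a separate measurement on the food.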